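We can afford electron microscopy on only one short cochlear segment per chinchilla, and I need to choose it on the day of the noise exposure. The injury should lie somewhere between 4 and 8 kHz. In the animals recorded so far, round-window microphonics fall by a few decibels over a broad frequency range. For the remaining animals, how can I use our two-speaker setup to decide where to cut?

Choose the segment from a two-tone map, since the single-tone response pools too much of the cochlea.

Before and after exposure, sweep a 55 dB SPL suppressor from 3 to 10 kHz, with a 30 dB SPL probe at the suppressor frequency divided by 2.1. Compute the complex difference CM(probe) − CM(both tones) at the probe frequency.

This spacing samples currents that sum well, so expect a difference around 8 dB under the ordinary microphonic. Closely spaced tones sample opposing currents and leave one around 18 dB under, where a further drop easily sinks into noise. Allow about 13 times your normal averaging per condition. Keep baseline points at least 6 dB above noise, estimated as half the difference between repeats.

Find the suppressor frequency with the greatest loss, and convert that to distance using a chinchilla frequency-place map. A dip with a 6.3-kHz suppressor and a 3-kHz probe means cutting at the 6.3-kHz place. Using the probe frequency would put you an octave too far apically.

Validation is sparse, so confirm the location with a second ratio or compound action potential thresholds before cutting.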